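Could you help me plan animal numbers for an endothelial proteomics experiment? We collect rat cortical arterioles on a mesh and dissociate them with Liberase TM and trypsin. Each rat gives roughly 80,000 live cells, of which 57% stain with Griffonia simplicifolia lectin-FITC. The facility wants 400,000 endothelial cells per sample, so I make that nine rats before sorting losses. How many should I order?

Hold the order, because that 57% is probably vascular smooth muscle. Although this lectin marks mouse brain endothelium, in rat arterioles digested your way it labels smooth muscle and leaves CD31-positive endothelium unstained. Results differ between labs, so stain one aliquot with lectin-FITC and anti-CD31-PE and look for two separate single-positive populations. Then divide 400,000 by the number of live CD31-positive cells recovered per rat after sorting. You may need twice as many animals or more. Collect on CD31 too, or you risk sending the facility muscle cells.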